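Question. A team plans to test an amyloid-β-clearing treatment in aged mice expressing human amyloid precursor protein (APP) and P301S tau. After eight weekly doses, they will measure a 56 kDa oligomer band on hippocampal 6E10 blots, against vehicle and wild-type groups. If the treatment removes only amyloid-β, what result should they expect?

Model answer. The readout equates one size with one substance, but molecules of matching size are scored together as the anticipated one. An infection marker in beer is likewise easily mistaken for a known plant compound of identical mass.

Here human tau runs near the oligomer and would survive treatment. The band may therefore fall only partly, or not at all, making an effective treatment look weak.

P301S tau mice lacking human APP can give a 6E10 band near 55 kDa, possibly through cross-reaction, though evidence is scant. Wild-type controls cannot reveal it. The team should add age-matched tau-only hippocampus containing at least as much human tau. If it gives the band, they should drop that endpoint until tau immunodepletion and end-specific amyloid-β antibodies identify it.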